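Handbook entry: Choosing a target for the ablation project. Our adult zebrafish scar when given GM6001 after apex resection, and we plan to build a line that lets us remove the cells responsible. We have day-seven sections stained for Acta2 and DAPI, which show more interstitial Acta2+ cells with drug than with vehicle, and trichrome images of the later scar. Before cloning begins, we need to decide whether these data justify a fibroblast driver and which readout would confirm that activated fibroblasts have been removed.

Acta2 does not track fibroblast activation in resected zebrafish hearts. Fibroblasts induce postnb and fn1a/b without detectably raising acta2, and the additional Acta2+ cells under GM6001 lack a col1a2 reporter. A fibroblast driver could therefore miss the very cells you counted.

1. Postpone cloning, and record "interstitial Acta2+ cells of undetermined identity". Even "myofibroblast-like" would prejudge the target, and the later scar cannot identify its makers.
2. Repeat the stain in col1a2 reporter fish, adding fli1a because endocardium also transcribes col1a2.
3. Score about 650 cells per heart, omitting vessel-associated Acta2+ cells to exclude smooth muscle. Divide reporter/Acta2 double-positives by all Acta2+ cells to estimate the fibroblast share. Expect almost zero.
4. Check with tcf21 lineage tracing before committing, because the evidence covers one reporter, one nonspecific inhibitor and the first week.
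5. Judge ablation by the loss of postnb- and fn1a/b-expressing fibroblasts, since Acta2 could persist after successful removal.

Fibroblasts may still contribute to scarring without Acta2, so ablating them remains worth considering on separate evidence.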